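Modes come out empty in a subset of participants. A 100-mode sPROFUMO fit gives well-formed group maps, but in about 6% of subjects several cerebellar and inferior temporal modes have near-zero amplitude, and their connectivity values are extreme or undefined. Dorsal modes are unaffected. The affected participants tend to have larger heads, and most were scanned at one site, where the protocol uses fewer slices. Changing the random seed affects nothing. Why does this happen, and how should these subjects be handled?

This is almost certainly incomplete coverage. Fewer slices on a larger head miss the bottom of the brain, so those modes have no data, their amplitudes collapse, and their correlations become unstable.

Overlay the affected subjects' native EPI masks, transformed to standard space, on the group maps. A flat lower cutoff confirms it. If the tissue was acquired, check masking, registration and susceptibility dropout.

I'd keep these subjects and mark poorly covered modes as missing, using a threshold such as 90% coverage. Recompute partial correlations for everyone using only commonly covered modes, because bad time courses can contaminate other edges. Alternatively, refit within a common mask.

For cerebellar or inferior temporal questions, exclude the truncated scans. Adjust for site and head size, since the missingness isn't random.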